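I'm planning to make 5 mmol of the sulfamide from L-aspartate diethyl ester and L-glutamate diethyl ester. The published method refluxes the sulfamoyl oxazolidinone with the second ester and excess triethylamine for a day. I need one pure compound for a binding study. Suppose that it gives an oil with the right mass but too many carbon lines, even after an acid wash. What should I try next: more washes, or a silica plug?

Before either, consider that a day of forcing conditions gives every susceptible group a chance to react. The extra species are then versions of your product, and easily confused with it. Crystallographers see something comparable when a kinase, added to phosphorylate a peptide, probably modifies its linker as well, and the linker gets mistaken for the peptide in the structure.

Your vulnerable spots are the two α-carbons, which hot triethylamine probably deprotonates reversibly. The resulting diastereomer has the right mass and survives washing, and a plug is unlikely to separate it. Calling it minor contamination would overstate your L,L content, since complete scrambling leaves about half as the other diastereomer.

Although documentation is slim, this is an outcome to anticipate from the published method. Look for close pairs at the α, β and carbonyl carbons, and spike with material made from one D ester to identify them.

Then remake it, keeping heat and base apart. Heat the aspartate hydrochloride, 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours at 60 °C, trapping the fumes. Evaporate, extract into ether, filter and concentrate. Add 1.1 equivalents of glutamate salt in dichloromethane, chill, and add triethylamine last, up to about 2.1 equivalents. Work up after 30 minutes at room temperature and measure the crude ratio.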